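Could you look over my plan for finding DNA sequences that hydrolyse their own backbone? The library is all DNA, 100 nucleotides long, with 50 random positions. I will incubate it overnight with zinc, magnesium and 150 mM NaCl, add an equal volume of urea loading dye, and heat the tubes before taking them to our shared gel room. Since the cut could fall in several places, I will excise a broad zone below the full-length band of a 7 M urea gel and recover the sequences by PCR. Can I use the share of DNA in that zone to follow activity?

Scoring that whole zone as cut DNA could credit you with catalysts that cut nothing. With salt in the sample, some intact guanine-rich strands fold within minutes of cooling, stay folded in 7 M urea and run as though shorter. Your walk to the gel room gives them time, and PCR will copy them. Such strands can take over a selection, so even a rising, metal-dependent signal would not prove hydrolysis.

Stop each reaction with EDTA in excess of the zinc and magnesium, ethanol-precipitate the DNA, and dissolve it in 7 M urea loading buffer with no added salt. Put a heating block beside the prepared gel, give the samples five minutes at 90 °C, and load immediately.

When signal appears, split one reaction between your original preparation and this one, and run both with size markers. Material that moves from the lower zone back to full length points to folding. Then look for both fragments, for instance with different labels near the two ends. Count the zone as activity only once you have found both pieces.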